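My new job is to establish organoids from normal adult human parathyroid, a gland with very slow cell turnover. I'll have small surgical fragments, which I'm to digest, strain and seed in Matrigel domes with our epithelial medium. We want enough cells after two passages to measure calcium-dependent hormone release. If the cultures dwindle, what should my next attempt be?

I'd be asking cells that rarely divide to make organoids while stuck in separate places. Without vigorous founders, an organoid has to be put together from the cells already present, and a gel probably gets in their way.

That's the suggested explanation for adult human adrenal cortex, whose cells grow adherently in Matrigel and are mostly lost at passaging, yet self-assemble and expand to about passage three when floated. For parathyroid it's only a suspicion, but I could otherwise spend scarce tissue adjusting growth factors in vain.

So I'll try matrix-free suspension beside domes, using one digest and one medium. I'll coat wells with 1.6% Pluronic F-127 for two hours, wash twice with PBS, and borrow the adrenal density of 30,000 cells per well. If I'm right, floating aggregates should form, give better recovery after passaging, and release less hormone as calcium rises.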